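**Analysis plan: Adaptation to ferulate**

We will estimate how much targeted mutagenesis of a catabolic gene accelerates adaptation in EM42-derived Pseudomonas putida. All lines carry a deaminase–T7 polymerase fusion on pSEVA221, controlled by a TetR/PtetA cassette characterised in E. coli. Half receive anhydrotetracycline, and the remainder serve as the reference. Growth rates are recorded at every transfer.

The reference lines may mutate equally fast, because we expect this low-copy cassette to be almost fully on here, with roughly 1-fold induction. Evidence is limited and varies between labs, and some same-named designs are inducible, so we will verify ours.

We will measure GFP from our exact cassette and backbone by cytometry in both hosts, with zero and full inducer, at zero, one and two hours. Medians, including empty-vector controls, will give (induced − empty)/(uninduced − empty). If bright peaks overlap and this approaches one, both arms count as mutagenised from plasmid entry, and new polymerase-only lines become the reference.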